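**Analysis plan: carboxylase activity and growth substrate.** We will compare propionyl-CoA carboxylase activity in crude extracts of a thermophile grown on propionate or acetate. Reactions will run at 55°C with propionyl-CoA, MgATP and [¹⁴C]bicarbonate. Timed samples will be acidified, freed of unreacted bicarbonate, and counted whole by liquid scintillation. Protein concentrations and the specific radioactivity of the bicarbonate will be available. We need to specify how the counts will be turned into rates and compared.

Acid-stable counts include the fixed carbon in both methylmalonyl-CoA and free methylmalonate. Cleaving the thioester therefore removes nothing from this signal.

Assays that see only CoA compounds are different, because they miss released acid. In one thermophile's hot extract, limited evidence shows that labeled methylmalonate can appear when thioester formation is hard to measure, owing perhaps to hydrolysis or perhaps to weak activity. A low chromatographic result would call for a thioester recovery test. Since we count the whole acidified sample, we need neither that test nor a separate measurement of the acid, and will proceed conventionally.

1. We will sample each reaction at 0, 5 and 10 minutes, using at least two protein amounts. Parallel reactions will lack propionyl-CoA or ATP.
2. We will acidify all samples identically and remove unfixed label in an approved hood with CO₂ trapping. Time-zero samples will show whether removal is complete.
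3. We will convert counts to disintegrations per minute and subtract the matching reaction without propionyl-CoA, which accounts for background fixation. The other control will establish ATP dependence.
4. We will fit net radioactivity against time, using only the range that is linear with time and protein. Curved responses will be repeated with shorter incubations or less extract.
5. We will divide each slope by the bicarbonate's specific radioactivity, in disintegrations per minute per nanomole, and by the milligrams of protein in the counted portion. This gives nanomoles fixed per minute per milligram.
6. We will derive a detection limit from the scatter of the blanks and report smaller signals as below that limit.

Independent cultures will serve as replicates. We will compare the two growth conditions directly on these rates, with confidence intervals, and apply no correction for thioester loss.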